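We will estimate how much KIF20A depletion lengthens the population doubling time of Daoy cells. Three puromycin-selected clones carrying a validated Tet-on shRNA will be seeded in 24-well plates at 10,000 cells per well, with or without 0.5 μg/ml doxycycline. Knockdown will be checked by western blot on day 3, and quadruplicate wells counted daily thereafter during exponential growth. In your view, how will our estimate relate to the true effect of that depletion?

The thing I would look at first is doxycycline, since it differs between the arms along with the knockdown. Besides inducing the shRNA, it inhibits mitochondrial translation and can slow proliferation. To distort the estimate materially, it would need to lengthen doubling time by a fair fraction of the KIF20A effect. Clear growth inhibition usually takes several μg/ml or more, though, and 0.5 μg/ml is a modest induction dose. I would roughly expect anything from no slowing to a few percent, which is small beside the effect of losing a kinesin needed for cytokinesis. Parental or control-shRNA cells with and without doxycycline would confirm that, and would matter most if the measured difference were tiny.

Then I consider the medium. Trace tetracyclines in serum or a leaky promoter could partly deplete KIF20A in the uninduced wells, while doxycycline decay could let it recover in the induced wells. Either would shrink the difference, but only if protein levels shifted appreciably. With a validated construct, a day 3 blot and ordinary replenishment every two days or so, I expect little bias. Puromycin selection is shared by both arms, as each clone is its own control.

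Finally, I think about the plastic and the counting. Ten thousand cells on about 1.9 cm² leaves room for roughly four doublings, so controls may become crowded around days 5 to 6. That would understate the effect if plateau counts were fitted, but the plan restricts counting to exponential growth. Cells that fail cytokinesis count as one after trypsinisation, which is appropriate for population doubling time.

I expect the estimate to be close to the true effect of the depletion achieved, with at most a slight contribution from doxycycline. I would fit log cell number against time from day 3 and compare doubling times within each clone. The result will reflect both slower division and any cell loss caused by the knockdown.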